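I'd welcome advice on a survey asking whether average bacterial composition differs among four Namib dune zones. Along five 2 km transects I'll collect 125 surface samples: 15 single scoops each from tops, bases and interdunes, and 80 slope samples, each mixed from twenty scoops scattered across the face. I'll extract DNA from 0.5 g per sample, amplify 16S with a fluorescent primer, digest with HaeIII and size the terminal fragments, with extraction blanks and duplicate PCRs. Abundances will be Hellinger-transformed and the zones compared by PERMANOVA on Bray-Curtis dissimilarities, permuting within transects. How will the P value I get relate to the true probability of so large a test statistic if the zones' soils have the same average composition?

PERMANOVA compares variation among zone centroids with pooled variation within zones, then shuffles the labels to see how large that ratio gets by chance. The shuffling assumes that samples are interchangeable under the null hypothesis. Unequal spread violates that assumption, usually mildly when groups are the same size, but sometimes severely when they aren't.

Your design builds in both unequal spread and unequal size. Mixing twenty scoops averages out much of the patchiness, so the 80 slope samples should cluster more tightly than the single scoops. They supply 79 of the 121 within-zone degrees of freedom and pull the pooled variation down. Meanwhile, the other three centroids each rest on only 15 noisy samples and wander considerably by chance. Shuffling spreads the quiet slope samples through every group, giving ratios that are typically smaller than those your real sampling produces.

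Your P value will therefore tend to be smaller than the true probability, possibly much smaller. As a rough illustration, if composites have a quarter of the variance of single scoops, pseudo-F would average about 1.8 with no true difference, while the permuted values would centre near 1. Permuting within transects won't help, because the same imbalance exists within them. Mixing can also shift the slope centroid itself, since composites contain more of the patchy taxa at modest abundance, and the Hellinger square root makes that look different even when mean raw abundances match.

Fix this in the field by using the same sampling unit everywhere, with the same number of scoops over a comparable area, and equal numbers per zone. Six composites per zone per transect would give you 120 samples. Keep the restricted permutations, and use PERMDISP to examine any remaining differences in spread. Simply discarding slope samples afterwards would restore balance, but would still leave you comparing mixtures with single scoops.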